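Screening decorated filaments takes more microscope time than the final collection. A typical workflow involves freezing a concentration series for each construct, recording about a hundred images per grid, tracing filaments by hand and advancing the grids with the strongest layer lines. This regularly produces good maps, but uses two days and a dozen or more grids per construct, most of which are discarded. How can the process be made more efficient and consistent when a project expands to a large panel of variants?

Move the concentration search to the bench, and use the microscope to confirm ordered decoration with an automated score.

1. Run a pelleting titration for each construct in the freezing buffer and nucleotide, with a filament-free control. Set aside those that aggregate or barely bind.
2. Freeze duplicate grids at two concentrations, starting near ten times the apparent Kd and threefold higher, with binder in excess of sites. Standardize the filament batch, double application and blotting, and include saturated wild type and bare filaments each session.
3. Reject bad ice from the atlas, then collect 20 to 30 images per grid unattended with EPU Multigrid or SerialEM at fixed defocus.
4. Pick with crYOLO or the cryoSPARC filament tracer and average the aligned segments' power spectra. For microtubules, divide the background-subtracted 8 nm intensity by the 4 nm intensity, which reduces the influence of ice and filament number.
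5. Stop at the first passing grid and collect from it.

Calibrate the threshold on your existing screens, where you know which grids gave good maps, and subsample them to see how few images suffice. Several constructs a day is a reasonable target.

Even normalized, layer lines report order as well as occupancy. That suits picking for high resolution, but a motor variant that binds well and wobbles can look sparse. Before rejecting a construct that pellets well, average all its aligned segments in real space and compare the total density outside the wall with both controls. Strong density with a weak line suggests disordered binding, which may be interesting but will probably reconstruct poorly. Use 2D classes or a quick reconstruction when the binder shares the filament's repeat. Reserve the full concentration series for constructs whose density is also low.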